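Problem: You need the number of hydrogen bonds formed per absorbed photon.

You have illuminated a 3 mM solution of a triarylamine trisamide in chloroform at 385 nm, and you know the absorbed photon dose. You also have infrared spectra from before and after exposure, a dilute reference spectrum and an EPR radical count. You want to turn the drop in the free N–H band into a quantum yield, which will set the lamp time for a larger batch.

These data give only a maximum yield. A few percent of radical cations can alter the spectra of several times as many molecules, apparently by forming mixed-valence aggregates with neutral ones. Free N–H absorbance can therefore fall without new hydrogen bonds, and subtracting the EPR percentage will not repair the count.

For each spectrum, calculate α = 1 − A/(cℓε), using integrated free N–H absorbance A, total concentration c, path length ℓ and the integrated molar absorptivity ε of dissociated neutral molecules. With three amides per molecule, the yield is at most 3cV(α after − α before)/n, where V is volume and n is moles of absorbed photons. It could be zero, so do not set the lamp time from it.

First confirm that the stack bands at 3290 and 1655 cm⁻¹ outgrow those of a matched dark control, and that prompt small-angle scattering agrees. Bands near 3200 and 1566 cm⁻¹ indicate oxidised species. These assignments rest mainly on kinetics in closely related compounds, so check that your 1566 cm⁻¹ band tracks radical content.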